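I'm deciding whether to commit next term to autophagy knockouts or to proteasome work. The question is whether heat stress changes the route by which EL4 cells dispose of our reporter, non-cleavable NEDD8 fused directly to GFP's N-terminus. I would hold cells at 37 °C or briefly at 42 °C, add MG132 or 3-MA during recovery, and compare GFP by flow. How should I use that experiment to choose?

The direct join between NEDD8 and GFP is what catches my eye. In EL4 cells, that fusion fluoresces weakly for its amount. Proteasome inhibitors barely lift the signal, and 3-MA can double or triple the protein with no detectable shift. Flow could talk you out of a real pathway.

Run your existing line by linear-range GFP blot, with a vehicle control at each temperature. Quantify the intact band near 36 kDa separately from free GFP near 28 kDa, and compare each inhibitor's effect between temperatures.

For single-cell data, rebuild with SIINFEKL between the domains. It improves the fluorescence response to MLN7243 and keeps turnover fast, although flat MG132 or 3-MA results will still need blots. At both temperatures, give the new reporter and a known fluorescent, ubiquitination-dependent unstable GFP 10 µM MLN7243 or DMSO for 3 h. Split the samples between flow and blot, and accept flow if intact fusion accumulates with similar fluorescence gained per protein gained.

Choose next term's project according to which inhibitor's effect on the intact band changes with heat.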